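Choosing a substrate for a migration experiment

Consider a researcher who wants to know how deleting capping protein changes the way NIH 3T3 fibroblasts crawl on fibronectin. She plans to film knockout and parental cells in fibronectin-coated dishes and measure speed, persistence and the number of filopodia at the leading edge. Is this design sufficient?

It is. A second substrate is needed when the question is whether capping protein loss can induce filopodia at all, because these knockouts make many on bare glass or poly-L-lysine but fail to on fibronectin.

Here the subject is movement on fibronectin itself. A scarcity of filopodia on that matrix, along with the extra stress fibers and adhesions, is part of the behavior being measured. She should film both lines on fibronectin alone under matched conditions and state her findings for that matrix.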